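Hold a condition constant across things with different needs, and it quietly takes sides. I met this twice in today's reading. When open DNA is mapped by enzymatic tagging, unfixed nuclei give better promoter signal at 37°C, but fixed nuclei do better at 55°C, perhaps protected by their crosslinks. The standard temperature shortchanges the fixed ones.

Then came platelets. Adding calcium to the diluent boosts their response to an activating peptide in rested citrated blood, yet seems to lower it in freshly drawn blood. Nobody knows why. Either waiting time alone would give me a confident, incomplete ranking of diluents.

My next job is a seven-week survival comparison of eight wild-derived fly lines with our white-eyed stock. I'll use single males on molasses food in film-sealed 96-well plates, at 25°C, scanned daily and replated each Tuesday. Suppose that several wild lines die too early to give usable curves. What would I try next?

I too would be holding one setting constant across unlike material. The lines stand where the nuclei and diluents stood, and weekly replating is my temperature or waiting time. I could label a line short-lived when it merely tolerates old plates badly.

Neither reading tells me which way to adjust. For that I need a fact about sealed wells: they collect condensation, which probably kills flies accidentally, and strains differ in susceptibility. Buying bigger wells to slow drying wouldn't rescue them, and might cost me older flies.

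I'd stay with 96 wells and about 170 µL of food, let the surface dry before sealing, and replate on Monday, Wednesday and Friday. Weekly plates and vials would run alongside for all seven weeks, since improvement needn't mean full lifespan. I'd distrust any gap that narrowed, and run the final comparison with every line, white-eyed included, on the interval that the most sensitive needs.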